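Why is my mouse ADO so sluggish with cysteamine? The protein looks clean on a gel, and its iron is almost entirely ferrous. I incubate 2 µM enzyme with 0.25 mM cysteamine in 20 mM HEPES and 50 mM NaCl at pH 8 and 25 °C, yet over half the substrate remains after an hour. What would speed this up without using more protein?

Run it in the same buffer with 55% glycerol by volume (688 µL of 80% stock per mL, less any enzyme carryover), aerating gently. At your substrate level, expect roughly sevenfold faster turnover. Plain buffer seems to leave cysteamine attached to the iron by sulfur alone, while glycerol favors productive binding through the amine too. Low percentages barely help, and sucrose, PEG-200 and BSA inhibit. The evidence is limited, so check hypotaurine formation at 0, 40 and 55% with matched standards and enzyme-free blanks, then hold glycerol constant.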